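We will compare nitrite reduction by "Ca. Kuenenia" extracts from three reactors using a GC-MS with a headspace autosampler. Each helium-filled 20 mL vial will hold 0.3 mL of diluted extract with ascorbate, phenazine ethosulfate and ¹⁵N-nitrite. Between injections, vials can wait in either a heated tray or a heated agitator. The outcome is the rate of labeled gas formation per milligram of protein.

Primary rates will come from vials held motionless in the darkened tray at 30 °C for two to four hours, with pre-injection agitation disabled. The large headspace probably relieves NO inhibition, and diffusion should clear such shallow liquid within minutes. Although agitation promises faster gas transfer, it has been observed to lower activity and could bias our rates downward. Evidence for this is limited and the cause is unknown. We will adopt agitation only if matched still and agitated replicates, each corrected with their own enzyme-free blanks, show that it helps.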